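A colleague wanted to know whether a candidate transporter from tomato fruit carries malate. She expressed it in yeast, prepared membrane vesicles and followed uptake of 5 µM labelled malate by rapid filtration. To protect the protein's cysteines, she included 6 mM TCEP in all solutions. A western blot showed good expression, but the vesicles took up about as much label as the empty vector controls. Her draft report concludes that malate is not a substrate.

The conclusion is premature, because this buffer could make a working malate carrier look inactive. Malate presents two carboxylates to its binding site. TCEP has three, and here it is over a thousand times more abundant. Its size does not rule out binding, since the surplus bulk may sit outside the pocket. The empty vector control cannot help, as a blocked carrier and an absent one both give background counts.

She should take these steps before dropping the candidate.

1. List every ingredient with two or more acidic groups, and regard any present at millimolar levels as inhibitory until tested.
2. Prepare vesicles without TCEP, using β-mercaptoethanol if the cysteines need protection.
3. If uptake appears, add back 0.1, 0.5, 2 and 6 mM neutralised TCEP, holding pH, sodium and potassium constant and subtracting matched vector controls.
4. Test 6 mM β-mercaptoethanol alongside. A loss of uptake with TCEP alone argues against a redox effect.

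Support for this inhibition comes from a single bacterial protein, so her titration must decide whether it applies to tomato and what concentration is safe.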